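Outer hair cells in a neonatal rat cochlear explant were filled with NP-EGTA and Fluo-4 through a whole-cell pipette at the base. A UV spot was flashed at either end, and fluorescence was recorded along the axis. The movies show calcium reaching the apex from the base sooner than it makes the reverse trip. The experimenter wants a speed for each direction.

Repeat the measurement in unpatched cells loaded with NP-EGTA AM and Fluo-4 AM. The reason follows from the calcium balance: local change equals diffusive supply minus capture, and capture scales with free chelator concentration. Unphotolyzed cage is a chelator, and the pipette continually renews it, probably forming a basal sink. Calcium heading there is depleted, so even a symmetric cell can appear slow and directional. Removing that distortion is worth losing known concentrations. In the intact cells, fit distance against half-rise time and compare slopes within batches at similar response amplitudes.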